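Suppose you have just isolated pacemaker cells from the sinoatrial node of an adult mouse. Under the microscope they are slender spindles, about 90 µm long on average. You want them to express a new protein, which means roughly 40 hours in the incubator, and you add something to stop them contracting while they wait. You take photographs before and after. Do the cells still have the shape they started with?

That depends on what you added. In 10 mM butanedione monoxime, they shorten and round up as untreated cells do, leaving a few deceptively handsome specimens. Choose 20 µM (S)-nitro-blebbistatin, which maintains both length and the proportion of spindles. Plain blebbistatin, around 6.5 µM, maintains length but sacrifices some spindles. Laboratories disagree, so check this against your own untreated control. Photograph random wide fields at both times, trace midline lengths, and divide elongated cells by all cells, rounded ones included. Your best photograph cannot tell you what happened to the population.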